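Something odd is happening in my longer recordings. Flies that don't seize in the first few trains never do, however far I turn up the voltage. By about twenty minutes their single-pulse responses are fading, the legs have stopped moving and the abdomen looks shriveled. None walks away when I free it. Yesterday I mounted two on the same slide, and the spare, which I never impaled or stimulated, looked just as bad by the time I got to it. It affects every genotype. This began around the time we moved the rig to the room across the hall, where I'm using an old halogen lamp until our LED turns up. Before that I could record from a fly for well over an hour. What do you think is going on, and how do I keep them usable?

The halogen lamp is probably overheating and drying your flies. The untouched spare rules out impalement and stimulation as the main cause. Drier air or a draft in the new room comes next.

Put a fine thermocouple at the fly's position for ten minutes with the lamp on, aiming for 22 to 25°C. Then compare mounted spares left for thirty minutes with it on or off.

If only the lit flies deteriorate, borrow an LED desk lamp, or move the halogen back, add a heat-absorbing filter and switch it off after impalement. If both deteriorate, block drafts and put wet tissue nearby. Mount flies singly, just before use.

Repeat the affected experiments once flies last an hour again, since those nonseizers may simply have been dying.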